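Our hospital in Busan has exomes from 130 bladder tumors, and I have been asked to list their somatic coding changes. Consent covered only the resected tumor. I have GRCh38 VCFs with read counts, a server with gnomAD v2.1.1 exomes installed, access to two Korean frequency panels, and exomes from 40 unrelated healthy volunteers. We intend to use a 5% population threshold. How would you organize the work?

Start by replacing the installed release. It can lack entries for very common alleles, which then pass as recurrent mutations. Expect v4 exomes to raise removals by tens of percent, although that size is not established across pipelines.

1. Normalize the variants and attach current East Asian frequencies. Never convert a missing value to zero.
2. Discard a variant if it exceeds 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or your first Korean panel. A national panel alone could miss half of what needs removing.
3. Measure the upgrade on unchanged calls as 100 × (new removed − old removed) / old removed. Break the gain down by variant type, and by previously absent versus previously below threshold.
4. Screen recurrent survivors and your shortlist against the second panel.
5. Process the volunteers identically. Review discarded variants that are uncommon among them, including database quality flags and allele numbers, because real mutations can be lost.
6. Mark a candidate as possibly germline if most carriers show 40–60% variant reads.

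Only matched normal tissue can confirm the remainder as somatic.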